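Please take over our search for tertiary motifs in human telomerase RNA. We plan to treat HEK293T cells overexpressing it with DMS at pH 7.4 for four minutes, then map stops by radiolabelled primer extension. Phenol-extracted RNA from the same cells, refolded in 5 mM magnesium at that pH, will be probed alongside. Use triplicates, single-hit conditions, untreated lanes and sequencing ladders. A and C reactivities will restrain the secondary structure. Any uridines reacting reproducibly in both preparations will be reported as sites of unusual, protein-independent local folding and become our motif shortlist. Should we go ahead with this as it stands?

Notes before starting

The A and C mapping looks sound, so my attention goes to the uridines. DMS methylates their N3 mainly when it is deprotonated, and with a pKa near 9.2 that is a small fraction at pH 7.4. A strong band could therefore mean that folding has shifted the pKa. The idea is reasonable, provided the base really is ordinary uridine.

Could the bands be polymerase pauses or breaks? This RNA is GC-rich and will produce some, but untreated lanes expose them, and ladders with single-hit conditions should stop me misassigning a neighbouring A or C. Overexpression may leave much of the RNA without its usual protein partners. That limits what I can say about assembled telomerase, but hardly hurts a search for protein-independent folding.

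What troubles me is how much agreement between the preparations proves. Phenol removes protein and refolding resets structure, yet both samples were made in the same cells and keep the same covalent modifications. Human telomerase RNA carries pseudouridines, including in the P6.1 hairpin. Pseudouridine reads as U in a ladder and normally lets reverse transcriptase pass, so the untreated lane would look clean. It also has an extra ring nitrogen available for methylation and different ionisation behaviour, so it could give a DMS-dependent stop without any special tertiary contact, though results on this differ between labs. Such a band would reproduce in every replicate of both preparations. Overexpression might lower the modified fraction, but I cannot assume it eliminates it. With only a handful of reactive uridines expected, a few such sites could dominate the shortlist.

I will go ahead with one addition, an unmodified in vitro transcript of the same sequence, refolded and probed identically. Uridines that also react there make the shortlist. Those reacting only in cell-derived RNA will be set aside as possibly modification-dependent. I am unsure how many will drop out, but quite sure that the original two preparations could not tell these explanations apart.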